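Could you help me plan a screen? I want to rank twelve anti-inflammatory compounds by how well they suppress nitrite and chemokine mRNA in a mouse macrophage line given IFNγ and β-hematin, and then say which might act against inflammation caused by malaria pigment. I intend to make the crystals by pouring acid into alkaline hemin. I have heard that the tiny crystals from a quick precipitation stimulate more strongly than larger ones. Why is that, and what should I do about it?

The cause is unsettled. Extra surface area might be responsible, but so might poor crystallinity. The effect itself is real in at least one mouse macrophage line: clumped crystals of about 0.1 µm give more IFNγ-induced nitric oxide and more chemokine mRNA than the same mass of parasite-sized synthetic ones.

Don't conclude that your screen would exaggerate malaria pigment. Natural pigment can outdo acid-precipitated material whose size nobody has checked, so the last step below matters most for your claim.

1. Gently stir 500 mg hemin in 100 ml degassed 0.1 M NaOH for 30 minutes. Keep stirring while you add propionic acid dropwise over 20 minutes to about pH 4. Hold at 70°C for 18 hours without stirring.
2. Give the solid three 3-hour washes in 0.1 M sodium bicarbonate, alternating with water. Alternate methanol and water three times, then vacuum-dry over phosphorus pentoxide.
3. Look for uniform 0.8–1.0 µm crystals by scanning electron microscopy. The (031) and (131) X-ray powder peaks should be about 0.3° wide at half height with Cu Kα, depending on the instrument. The usual infrared bands cannot tell the preparations apart.
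4. If you want to use a quick batch, run it beside the verified one at 5, 25 and 50 µg/ml, with and without 100 U/ml IFNγ. Measure 24-hour nitrite and your chemokines, since nitrite misses some differences. Drop the quick batch if they repeatedly differ, and keep it only for readouts where both respond and agree.
5. Compare your chosen batch with natural pigment at equal heme doses. A match makes it a stand-in for that readout, while a gap in either direction belongs in your report.

Screen all twelve compounds against one verified batch, and if it departs from natural pigment, retest your leading compounds on the natural material.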